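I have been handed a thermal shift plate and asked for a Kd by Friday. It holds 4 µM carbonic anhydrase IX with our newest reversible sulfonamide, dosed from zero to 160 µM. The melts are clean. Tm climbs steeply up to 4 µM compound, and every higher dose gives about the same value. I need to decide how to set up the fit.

I should force the ligand-depletion model through the ligand-free Tm and the first saturated point, at 1:1, leaving higher doses unfitted. At equilibrium Tm would keep climbing, but picomolar binders can stall, possibly because they dissociate too slowly. Fitting that plateau could inflate Kd tenfold or more. Locating 1:1 requires an accurate active protein concentration.

This remedy has little validation, so I will compare pH 7 with pH 5, where binding weakens. Using the sulfonamide and zinc-water pKa values, I will calculate Kd,int = Kd,obs/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))] and look for agreement within twofold.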